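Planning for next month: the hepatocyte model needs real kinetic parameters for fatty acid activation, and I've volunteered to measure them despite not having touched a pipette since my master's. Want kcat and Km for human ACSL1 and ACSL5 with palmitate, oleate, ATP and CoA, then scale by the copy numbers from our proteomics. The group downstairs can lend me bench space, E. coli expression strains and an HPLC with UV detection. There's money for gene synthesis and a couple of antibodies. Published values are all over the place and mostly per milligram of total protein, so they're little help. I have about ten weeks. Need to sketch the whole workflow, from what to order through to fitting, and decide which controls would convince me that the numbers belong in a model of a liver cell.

I'll measure acyl-CoA formation by HPLC using E. coli membranes, then test the scaled rates against human liver. Orders go in now: codon-optimized ACSL1 and ACSL5 (the 683-residue form), each untagged and N-terminally His-tagged, two isoform-specific antibodies, substrates, acyl-CoA standards, a C18 column and pooled liver homogenate. Each gene will stop right after its last native residue, since a C-terminal tag can leave an ACSL much slower yet still giving convincing curves. That may not hold for every isoform, but I'll check tag position before trusting any published kcat.

Weeks 1 to 3 are for pipetting practice, standards and expression, ideally in a fadD deletion strain to remove background. I'll induce with 0.2 mM IPTG overnight at 18°C, pellet membranes at 100,000 g and freeze single-use aliquots. Purified His-tagged protein, quantified against BSA on a gel, will calibrate blots of the untagged enzyme, counting both monomer and any dimer bands. If expression fails by week 3, I'll switch to transfected HEK293 membranes.

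Weeks 4 and 5 establish the assay at 37°C in 100 mM Tris pH 7.4, 8 mM MgCl2, 1 mM DTT, 5 mM ATP, 0.25 mM CoA and 50 µM fatty acid on BSA. I'll quench with acidified acetonitrile, add heptadecanoyl-CoA as internal standard, and run a phosphate/acetonitrile gradient, reading at 260 nm. Rates must be linear with time and protein, below 10% conversion. Empty-vector, no-ATP, no-CoA and product-recovery controls cover background and losses. I'll also compare His-tagged and untagged activity per enzyme, and use the untagged if they differ.

Weeks 6 to 8 cover eight concentrations per substrate with the others saturating, on three independent preparations, initially spanning 1 to 100 µM fatty acid, 0.02 to 5 mM ATP and 1 to 250 µM CoA. That means hundreds of injections, so I need an autosampler.

Weeks 9 and 10 are for nonlinear Michaelis-Menten fits and validation. Km is apparent, so I'll calculate unbound fatty acid and match the model's convention, while kcat is a lower bound because some enzyme may be inactive. I'll trust the numbers if kcat times abundance predicts homogenate activity within two- or threefold, allowing for other ACSLs, and capacity exceeds hepatocyte flux. Otherwise, I'll anchor Vmax to liver and use proteomics to apportion it.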